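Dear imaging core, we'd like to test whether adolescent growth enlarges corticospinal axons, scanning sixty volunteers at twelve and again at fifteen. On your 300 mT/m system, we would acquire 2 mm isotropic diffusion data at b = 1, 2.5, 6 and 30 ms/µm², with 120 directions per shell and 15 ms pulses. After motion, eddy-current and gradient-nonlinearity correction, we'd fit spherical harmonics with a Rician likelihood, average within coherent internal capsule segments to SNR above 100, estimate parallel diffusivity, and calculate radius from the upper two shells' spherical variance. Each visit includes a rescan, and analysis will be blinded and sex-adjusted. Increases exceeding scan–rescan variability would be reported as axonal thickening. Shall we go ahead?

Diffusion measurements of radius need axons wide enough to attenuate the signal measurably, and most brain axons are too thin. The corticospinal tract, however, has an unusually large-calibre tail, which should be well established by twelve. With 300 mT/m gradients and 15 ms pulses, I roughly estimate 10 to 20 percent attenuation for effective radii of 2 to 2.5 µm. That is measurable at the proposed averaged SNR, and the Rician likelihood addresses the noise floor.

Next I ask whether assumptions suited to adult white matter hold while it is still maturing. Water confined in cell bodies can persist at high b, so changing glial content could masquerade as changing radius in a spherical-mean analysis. Does spherical variance close that route? It discards round cell bodies, but glia also have elongated processes that can confine water much as axons do. Any preferred orientation leaves some of their signal in the variance, and the estimate strongly favours wide structures. If those processes thicken or multiply between twelve and fifteen, the radius could rise with no change in axons. Rescans sample the same tissue, so they cannot tell these explanations apart.

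What needs testing is the assumption of one axonal compartment. If it holds, the spherical mean and spherical variance must give the same radius, whereas glia would probably affect the two unequally.

I would therefore scan as proposed, but also calculate spherical-mean radii from b = 6 and 30 and test the paired differences in each segment at both visits. If an offset remains that noise and plausible diffusivities cannot explain, report changes in effective MR radius, with glia as a possible contributor. Agreement is necessary before suggesting axonal thickening, though it would not prove it.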